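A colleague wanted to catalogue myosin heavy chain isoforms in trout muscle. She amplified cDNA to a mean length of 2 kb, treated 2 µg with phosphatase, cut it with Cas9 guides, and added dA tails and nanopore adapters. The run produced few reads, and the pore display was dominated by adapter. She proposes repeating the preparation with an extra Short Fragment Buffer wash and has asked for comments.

Runs like this arise when a protocol designed for long genomic DNA meets a sample crowded with ends. Picomoles of ends are about 3 × micrograms ÷ mean kilobases, giving her 3 pmol, against 0.2 pmol for the same mass of 30 kb DNA. Phosphatase removes their 5′ phosphates but spares their 3′ hydroxyls. After tailing, these probably join the adapter's phosphorylated strand, leaving the motor-bearing strand unligated. Such adapters fill pores without delivering an insert. Because they travel with the cDNA, another wash will not help.

She should remake the library as follows, giving most care to the first step.

1. Cap the existing ends. Combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours and 75 °C for 20 minutes, then bead-purify.
2. Apply heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
3. Cut with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
4. Remove Cas9, which otherwise covers one side of the cut, with thermolabile protease for 10 minutes at 56 °C. Inactivate for 15 minutes at 70 °C, or as that enzyme requires. This alone can roughly quadruple output.
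5. Add dA tails, ligate adapters, and clean with 0.4× beads and Short Fragment Buffer.

Adapter should be almost absent during the first 30 minutes. If it persists, she should suspect incomplete capping, whereas vacant pores point to scarce adapted target. She should also compare her two runs by reads per available pore per minute and confirm that reads leave each cut in both directions.

Support for this procedure is narrow, covering abundant human repeats on R9.4.1 flow cells. Her small gene panel may give much lower yields and on-target rates.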